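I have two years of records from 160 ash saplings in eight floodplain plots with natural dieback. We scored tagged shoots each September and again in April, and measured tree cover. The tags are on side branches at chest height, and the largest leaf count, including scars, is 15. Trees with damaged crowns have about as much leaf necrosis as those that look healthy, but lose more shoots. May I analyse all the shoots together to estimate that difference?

Go ahead and analyse them together. A separate class is needed when a sample contains very vigorous shoots, with more than about 20 leaves, typically sprouting from the collar of a badly damaged sapling. These can escape much of the damage and flatter the sickest trees. Your tags are on side branches and your counts stop at 15, so you have nothing to separate.

Begin by marking as missing any shoot killed by girdling below its annual growth, since its own leaves may not be responsible. Next, fit two linked binomial models, each with random effects for tree and plot-by-year. In the first, let the logit of necrosis probability depend on crown status and tree cover. In the second, let the logit of mortality probability depend on those variables plus necrosis probability and defoliation. Exponentiate the crown coefficient in the second model to obtain your odds ratio, and give its interval.

Your pattern is the expected one for ordinary shoots: similar leaf necrosis, but roughly fourfold odds of death on trees with dieback.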